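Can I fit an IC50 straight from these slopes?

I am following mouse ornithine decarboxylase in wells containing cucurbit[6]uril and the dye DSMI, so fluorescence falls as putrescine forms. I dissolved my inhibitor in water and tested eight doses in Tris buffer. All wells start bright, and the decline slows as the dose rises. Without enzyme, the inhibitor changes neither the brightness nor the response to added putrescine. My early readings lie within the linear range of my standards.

A hasty fit can mistake a disabled reporter for an inhibited enzyme when compounds arrive in DMSO. That solvent competes with DSMI for cucurbit[6]uril, and at 0.5% it removes most of the signal, even in matched controls. Your inhibitor is in water, however, so the problem does not arise, and your enzyme-free wells show that the reporter works.

Go ahead with the fit. Subtract the enzyme-free drift from each initial slope, divide by the corrected uninhibited slope, and fit activity against log concentration. Report the IC50 with your ornithine concentration.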